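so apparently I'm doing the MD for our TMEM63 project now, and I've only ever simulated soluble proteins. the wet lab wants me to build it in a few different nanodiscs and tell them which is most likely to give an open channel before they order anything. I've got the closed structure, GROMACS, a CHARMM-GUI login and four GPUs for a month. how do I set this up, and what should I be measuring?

You're unlikely to see opening in a month, so offer a shortlist based on membrane deformation. I'd compare lipids directly in discs, since flat bilayers are cheaper but can rank them wrongly.

Orient the monomer with PPM, repair short loops and use Nanodisc Builder with MSP1E3D1 and POPC, DMPC, DLPC and DSPC. Long, high-melting DSPC can thin in discs and expand MscL, possibly through underfilling. That may not transfer to TMEM63, but include a build with fewer lipids too. Choose CHARMM36m, 150 mM NaCl, 310 K, isotropic pressure coupling and hydrogen mass repartitioning for 4 fs steps. Follow the supplied equilibration, then run up to three 500 ns replicates each, benchmarking first. Take the best into MSP2N2. If time is tight, Martini can compare disc shapes, but not gating.

Measure local thickness, leaflet interdigitation, pore radius, hydration and pore-lining helix separation, trusting only trends shared across replicates. Ask the wet lab to test two or three candidates, including DSPC assembled at room temperature, since all could stay closed without tension.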